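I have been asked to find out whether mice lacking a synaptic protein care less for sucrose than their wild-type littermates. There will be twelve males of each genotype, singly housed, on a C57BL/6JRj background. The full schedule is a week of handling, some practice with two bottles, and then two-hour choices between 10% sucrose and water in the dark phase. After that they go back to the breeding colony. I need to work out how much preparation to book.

I will book the week of handling and the bottle practice, then test as planned. The thing that could have lengthened this job is an intraperitoneal injection just before the session. When that is unfamiliar, even saline makes handled males of this strain drink extra water, which lowers preference with little change in sucrose intake. For a drug study I would set aside about two weeks for daily vehicle injections.

Here, though, the difference between groups is inherited, and nothing on the schedule involves a needle. There is no injection to raise water intake, so handling is enough. Saline practice would prepare the mice for something they will never meet.

I will handle both genotypes equally, at the same time of day, and have the cages coded so that I do not know which is which. Then I will introduce the two bottles and run practice sessions until I have three or four with stable drinking. I will balance the sucrose side within each genotype and swap it between sessions, so that a favorite corner does not pass for a favorite fluid.

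For the test sessions, I will run knockouts and littermates together, starting at the same point in the dark phase. Each bottle gets weighed before and after the two hours. A matching pair on an empty cage will give me the drip to subtract. Water intake may be tiny, so I need to look out for negative values after that correction.

For each mouse I will calculate 100 × sucrose / (sucrose + water), treating the animal as the unit of analysis. I will compare sucrose and water volumes between genotypes before interpreting the percentage, because a lower score with equal sucrose intake would not establish reduced reward. All three measures go in the report, and handling can start on Monday.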